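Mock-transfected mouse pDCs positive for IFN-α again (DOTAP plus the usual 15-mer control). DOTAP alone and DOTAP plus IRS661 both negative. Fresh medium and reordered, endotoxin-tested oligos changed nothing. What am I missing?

Your control oligo is probably itself the stimulus. That 15-mer can induce IFN-α and IL-6 in mouse pDCs, with or without lipid, even when endotoxin-free, so reordering won't help. It has no CpG and the mechanism is unknown, though DOTAP may boost endosomal delivery. TLR9 knockout pDCs would test that receptor if you have them.

Screen two fully phosphorothioated 20-mer scrambles of IRS661, lacking its 5′ TGC motif, CpGs and G runs. Run them equimolar with IRS661, starting at 1 µM, in medium alone, with DOTAP and with complexed agonist. Measure IL-6 too, since an active control can leave agonist-driven IFN-α unchanged.

Switch to one that stays at baseline without agonist and matches vehicle with it. If both stimulate, try adding the inhibitor and scramble without DOTAP and recheck. Use DOTAP alone as your mock, and revisit anything normalised to the old control.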